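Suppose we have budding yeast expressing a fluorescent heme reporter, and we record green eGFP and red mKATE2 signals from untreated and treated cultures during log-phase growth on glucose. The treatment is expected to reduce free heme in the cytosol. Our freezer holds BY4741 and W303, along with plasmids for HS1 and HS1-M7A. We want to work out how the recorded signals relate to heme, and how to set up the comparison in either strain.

Establish the HAP1 genotype first, then look for decreases with HS1 where Hap1 is functional and with M7A where it is defective. This follows from how the signal arises.

Bound heme quenches eGFP and leaves mKATE2 essentially unchanged. If a fraction θ of sensors is occupied, the green/red ratio is

R = (1 − θ)R_empty + θR_full.

Rearranging gives

θ = (R − R_empty)/(R_full − R_empty).

We therefore need both limits for each sensor and strain, taken from heme-depleted cells and from permeabilized, hemin-saturated cells.

For simple equilibrium binding, θ = H/(K + H), where H is free heme and K is the dissociation constant. Halving H changes θ to θ/(2 − θ). By this arithmetic, 4% becomes 2%, 40% becomes 25%, 70% becomes 54%, and 97% becomes 94%. The same depletion is obvious in midrange and nearly invisible at either end.

Genotype sets the starting point. BY4741 inherits defective HAP1 from S288C, which gives M7A its familiar 20-50% or so and saturates HS1. Functional Hap1 in W303 keeps H much lower, leaving M7A usually nearly empty and HS1 near 70%. Using M7A by habit would hide depletion there, although it suits substantial increases.

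This argument rests on baselines, and those for W303 are sparsely measured. M7A sometimes reaches 40% even with functional Hap1. So read both sensors in untreated cells, and keep the one whose available range most clearly exceeds replicate noise.

Next, note that θ reflects only free heme. Nearly empty M7A alongside well-loaded HS1 is normal, and total heme needs its own assay because it can move oppositely. Peroxide raises H, so check catalase when θ is unexpectedly high. Hap1 loss also slows heme delivery, so kinetic comparisons need matched genotypes.

Finally, report θ, since solving for H requires assumptions about K and the heme oxidation state.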